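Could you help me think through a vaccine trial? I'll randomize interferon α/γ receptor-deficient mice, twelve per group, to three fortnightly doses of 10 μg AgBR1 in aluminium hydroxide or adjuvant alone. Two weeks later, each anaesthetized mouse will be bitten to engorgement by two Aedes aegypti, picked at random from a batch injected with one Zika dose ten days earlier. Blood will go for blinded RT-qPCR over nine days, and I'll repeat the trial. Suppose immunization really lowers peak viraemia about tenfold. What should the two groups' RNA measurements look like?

Let's imagine we got the wrong answer even though the adjuvant controls and PCR standards looked fine. Working backwards, the step we never measured is how much virus each mosquito delivered. Engorgement confirms feeding, but salivary output varies, so one group could have received smaller inocula by chance.

How large would that imbalance need to be? To mimic or erase our effect, it would have to shift mean peak viraemia by a whole log across twelve mice and twenty-four mosquitoes per group. Injection bypasses the midgut barrier, and ten days should leave nearly all the mosquitoes with infected salivary glands. We then draw them randomly from one batch and use two per mouse, so the remaining variation should mostly add scatter. If we take a rough between-mouse standard deviation of 0.5 log, including bite variation, the standard error of the group difference is about 0.2 log. A one-log accident would be about five standard errors, and it would have to recur in the repeat trial. That is very unlikely.

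We could also miss the peak if immunization delays it. Sampling every day or two across nine days should cover the rise and peak in these susceptible mice, and comparing whole curves will distinguish a delay from a reduction.

So we should expect both groups to become viraemic, with RNA rising over the first few days, peaking roughly around days three to six, and then falling in survivors. The immunized group's geometric mean peak should be about tenfold lower, which is one log in copies or about 3.3 cycles later in an efficient PCR. Individual mice may overlap, and the gap may be smaller early and late, but a real effect of that size should show clearly and recur in the second trial.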